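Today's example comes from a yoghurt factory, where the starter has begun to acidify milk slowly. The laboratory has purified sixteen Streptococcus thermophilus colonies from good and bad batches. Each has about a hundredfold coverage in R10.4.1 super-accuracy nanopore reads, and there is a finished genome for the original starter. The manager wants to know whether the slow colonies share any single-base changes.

Most of you would reach for Clair3 with `--haploid_precise`, since bacteria are haploid. However, Clair3 sometimes labels a well-supported SNP heterozygous, and that option throws it away. Suppose this happens in every slow colony. You could recount the reported positions all week and never visit the one you need. Letting all heterozygous calls through would bring in more errors than it cured.

So get a second list of positions from BCFtools or PACU. Filter each list separately, starting near 0.8 allele frequency and choosing quality cutoffs from each caller's scores. Merge the lists, then count bases at every position in every colony. Without a clear majority on both strands, write N. Where callers disagree, rerun Clair3 without the haploid option, restoring a heterozygous call only if the second caller and counts agree. Keep repeats with unique mapping and normal depth, since masking them wastes real SNPs.

The evidence for this loss comes from a few Enterobacterales and one Clair3 version. For our starter, begin with mapping, but test it and polished assemblies against Illumina data from several colonies.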